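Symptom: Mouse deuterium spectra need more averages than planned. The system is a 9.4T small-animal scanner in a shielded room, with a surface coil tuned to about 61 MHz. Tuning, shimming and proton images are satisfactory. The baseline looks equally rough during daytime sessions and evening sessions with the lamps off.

Action: Test with the room lighting isolated at its circuit breaker. Drivers can remain powered behind unlit lamps, adding the same interference by day and night. Ask facilities to locate the breaker, possibly in the technical room, and confirm that switching it is permitted and spares safety systems. At fixed settings, repeat noise-only phantom scans with lamps on, lamps off and breaker off, judging against the last. If isolation consistently helps, scan that way while maintaining animal monitoring. Evidence is limited to one 7T installation, so let your measurements decide.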